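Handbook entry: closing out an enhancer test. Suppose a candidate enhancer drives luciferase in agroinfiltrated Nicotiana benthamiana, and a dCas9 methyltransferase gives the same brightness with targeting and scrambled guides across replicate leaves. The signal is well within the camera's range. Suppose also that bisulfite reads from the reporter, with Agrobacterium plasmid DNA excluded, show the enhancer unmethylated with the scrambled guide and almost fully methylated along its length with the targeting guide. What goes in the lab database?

Marking this result as inconclusive would throw away a sound negative. An unchanged leaf reporter is misleading when the treatments might never have differed much in methylation, either because the leaf had already methylated the element or because the enzyme added too little. In those circumstances, targeted demethylation can reveal a dependence that the methyltransferase misses. Here the reads exclude both possibilities.

1. Enter the scrambled-guide methylation level. It shows that the enhancer starts unmethylated, so its response cannot already be saturated and a demethylase would have nothing to remove.
2. Enter the targeting-guide level. It shows that the enzyme works on this enhancer. Because bacterial plasmid was excluded, the reads describe the copies delivered to the plant.
3. Summarize the brightness ratio and its spread across leaves as usual. This is a true comparison of methylated and unmethylated DNA, so it answers the question asked.
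4. Record that methylating the enhancer has no detectable effect on its activity in this leaf assay, and close the test.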